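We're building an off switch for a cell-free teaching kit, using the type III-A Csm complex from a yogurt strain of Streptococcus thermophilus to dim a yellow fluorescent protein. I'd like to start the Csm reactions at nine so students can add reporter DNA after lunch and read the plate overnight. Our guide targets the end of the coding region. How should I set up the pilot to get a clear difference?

Change the timetable so that students add the Csm and reporter plasmids to freshly thawed mix at the same moment. A morning of pre-expression would help a switch based on type I-E Cascade, but it can leave a functional Csm switch looking permanently on. Why this happens is unknown.

Also order a few guides against the beginning of the message, because your late site may give no dimming even with working Csm. Choose sites whose flanks cannot pair with the crRNA's repeat-derived tag.

For the pilot, run each candidate beside a nontargeting guide, a template-strand guide and a mix-only blank, reading immediately and for 16 hours at 29°C. Subtract the blank from each endpoint and divide by the blank-subtracted nontargeting value. Across three independent runs, pick the guide with the lowest consistent ratio, and confirm that the template-strand control stays near one.

The support for these choices is narrow and may not extend to your species. If a morning start matters for the class, try your best guide on both timetables, each with its own nontargeting control, before adopting it.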